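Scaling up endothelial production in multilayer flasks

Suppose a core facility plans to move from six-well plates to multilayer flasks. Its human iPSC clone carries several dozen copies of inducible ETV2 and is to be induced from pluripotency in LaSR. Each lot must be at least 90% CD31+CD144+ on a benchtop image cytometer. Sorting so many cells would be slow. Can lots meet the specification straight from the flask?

Test the induction medium before scaling up. LaSR looks like the safe way to support a large culture, yet it can leave well under half the cells endothelial, whereas DMEM/F12 alone can meet this specification. The benefit is not uniform among labs and needs verifying on site.

Seed small Matrigel-coated flasks at one density in the range of 100,000–300,000 cells/cm². The next day, when they are close to confluence, start three days of 1 µg/mL doxycycline in DMEM/F12 alone, DMEM/F12 plus insulin, or LaSR. Measure double-positive cells as a percentage and per input cell. A falling count is normal, and transfer to collagen IV and hECSR on day 3 restores numbers.

Why does the medium matter when ETV2 is forced on? The outcome still responds to additives, and insulin on its own pulls purity down. The media differ in too many ingredients to pin the entire effect on insulin, and the gain could reflect either better conversion or starvation of unconverted cells.

Scale up in DMEM/F12 alone if it beats LaSR on purity at an affordable yield. Otherwise, keep LaSR and schedule the sort.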